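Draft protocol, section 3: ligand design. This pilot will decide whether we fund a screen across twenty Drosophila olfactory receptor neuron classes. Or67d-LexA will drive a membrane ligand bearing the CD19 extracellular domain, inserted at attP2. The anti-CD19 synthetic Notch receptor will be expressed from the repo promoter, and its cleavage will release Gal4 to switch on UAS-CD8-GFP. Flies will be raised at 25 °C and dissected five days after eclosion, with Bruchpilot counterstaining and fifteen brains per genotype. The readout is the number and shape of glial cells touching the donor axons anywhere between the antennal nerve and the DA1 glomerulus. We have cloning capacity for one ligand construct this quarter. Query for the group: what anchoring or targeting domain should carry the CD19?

We want every glial contact from the antennal nerve to DA1, so the ligand has to be on the axon surface along that whole route. An unlabelled glial cell only tells us something if it had the same chance to meet CD19 as a labelled one.

A presynaptic carrier such as synaptobrevin is tempting, because it would concentrate ligand in the terminals. But then the glomerulus and the nerve would differ in ligand supply as well as in glial contact, and we could miss the glia wrapping the axon shafts. That would distort the very count on which funding depends. We gain little from excluding ligand from cell bodies and dendrites either, since those lie out in the antenna, beyond the region we score.

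Could a plain anchor fail to activate the receptor? Synthetic Notch needs mechanical tension, which argues for a firmly tethered ligand, but ordinary transmembrane CD19 can supply this without an added endocytic motif. A lipid anchor offers no clear benefit and adds some risk of transfer between cells. Could an untargeted protein fail to travel far enough? CD4 and CD8 fusions routinely fill fly olfactory axons to their terminals, and five days of adult life should allow ample time for delivery and GFP accumulation.

What remains is that GFP could arise without contact from Or67d axons, through receptor leak or expression of the ligand insertion on its own. Flies carrying only the receptor and reporter would miss the second source, so our negative control should retain the attP2 ligand and lack only Or67d-LexA.

We should put CD19 on a plain CD4 transmembrane anchor, with a signal peptide and no synaptic targeting domain, and include a small epitope tag to confirm its distribution along the axons. I am confident about the untargeted design, while CD4 over CD8 is only a mild preference.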